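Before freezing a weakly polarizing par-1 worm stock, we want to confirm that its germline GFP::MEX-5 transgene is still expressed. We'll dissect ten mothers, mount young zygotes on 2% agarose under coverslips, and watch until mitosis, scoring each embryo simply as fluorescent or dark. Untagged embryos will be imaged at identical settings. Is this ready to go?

Autofluorescence is the usual concern, and your untagged embryos take care of it. I also notice that you'll be pressing on cells while they carry out a process they are bad at, which can change the outcome even when normal cells are unaffected. Weak par-1 zygotes compressed during polarity establishment can give variable results, perhaps for want of a backup mechanism. Anyone measuring their gradients should use only embryos already at pronuclear migration or later when mounted.

For that to mislead you, though, your answer would have to depend on where the protein sits. You are asking whether it is there at all. The mother loads it into the oocyte before you dissect, and an embryo will glow whether its gradient is steep, shallow or flat. Run the check as written, young zygotes included, and freeze the stock if the signal is clearly above the untagged background.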